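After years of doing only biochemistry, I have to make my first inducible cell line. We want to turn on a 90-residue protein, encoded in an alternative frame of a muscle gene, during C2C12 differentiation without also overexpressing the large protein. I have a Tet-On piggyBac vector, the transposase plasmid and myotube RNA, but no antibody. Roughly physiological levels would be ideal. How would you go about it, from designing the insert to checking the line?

I'd express the tagged small ORF in a selected pool.

1. Amplify it from myotube cDNA, adding a Kozak sequence and C-terminal HA before the stop. Silently remove any ATGs in the large protein's frame. Ribosomes sometimes skip an internal ORF's start without its native upstream sequence, so also build a version retaining that, with upstream ATGs mutated. Compare both transiently with doxycycline and choose by HA blot. Make untagged and start-mutant controls.
2. Transfect low-passage myoblasts at 3:1 vector to transposase, including a well without transposase.
3. Select from 48 hours (typically 2 µg/mL if puromycin) until that well dies. Stay below 60% confluence to preserve differentiation, and freeze early.
4. Differentiate in 2% horse serum, testing 0 to 1,000 ng/mL doxycycline, refreshed daily.
5. Choose a dose giving roughly endogenous RNA levels by qPCR, remembering that your construct may translate better or worse than the native transcript.
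6. Check HA by staining and tricine blot (0.2 µm membrane), and compare myosin staining with doxycycline-treated parental cells.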